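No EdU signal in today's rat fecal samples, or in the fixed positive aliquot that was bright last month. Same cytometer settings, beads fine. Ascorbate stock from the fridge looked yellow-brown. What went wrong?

Your ascorbate has almost certainly oxidized. It should be colorless or nearly so, and once yellow-brown it can't reliably reduce copper to the form that drives the click reaction. That would explain both failures, assuming you clicked the positive aliquot today.

Make 100 mM sodium ascorbate fresh from white powder, about 20 mg per mL of water. Use it at your usual concentration, typically 10 mM with 1 to 2 mM copper sulfate. Add it last and get the cocktail onto the cells within 15 minutes. Test it on the positive aliquot first, alongside a no-EdU control.

Today's samples are probably recoverable, because the incorporated EdU is still there. Keep the fixed cells cold and dark, wash twice in PBS, and click them again once the control works.

If the control stays dark, try a new aliquot of dye azide, then fresh copper and buffer. Keep EDTA and sodium azide out of the reaction and the preceding washes, as both interfere. If that fails too, compare a borrowed kit on freshly labeled cells. If your positive was actually clicked last month and only rerun today, it may have faded separately, so check it under a microscope and confirm that your beads cover the dye's channel.

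From now on, make ascorbate on the day or freeze single-use aliquots at minus 20°C.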